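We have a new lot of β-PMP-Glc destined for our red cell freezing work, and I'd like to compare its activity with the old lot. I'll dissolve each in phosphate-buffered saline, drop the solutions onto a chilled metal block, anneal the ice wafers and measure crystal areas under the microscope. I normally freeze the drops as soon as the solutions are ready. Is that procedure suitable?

Your crystal areas arise as large ice grains grow at the expense of small ones, a process the dissolved inhibitor slows. Immediate freezing is a problem when 110 mM β-PMP-Glc must protect red cells slowly frozen in 15% glycerol, because the cells first need 5–10 minutes with it at room temperature. Your drops contain no cells, so there is nothing to incubate it with. Freeze them as usual once the compound has dissolved, and compare the lots at equal concentration and annealing time against a saline control.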